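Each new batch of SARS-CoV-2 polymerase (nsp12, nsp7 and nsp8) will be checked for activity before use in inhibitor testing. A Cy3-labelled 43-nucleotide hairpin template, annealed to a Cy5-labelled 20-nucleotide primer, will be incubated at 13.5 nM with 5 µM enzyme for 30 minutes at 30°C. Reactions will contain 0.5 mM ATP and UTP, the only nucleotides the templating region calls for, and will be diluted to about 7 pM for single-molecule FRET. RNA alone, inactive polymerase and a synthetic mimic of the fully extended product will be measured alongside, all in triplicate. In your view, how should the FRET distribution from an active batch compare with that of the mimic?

Extending the primer copies through the hairpin and converts it into a stiff duplex, changing the separation between the dyes. ATP and UTP are sufficient to complete that product, and enzyme is in roughly 370-fold excess over RNA, with 30 minutes to copy at most 23 nucleotides.

The starting 20-base-pair duplex may be too short to engage the full length of the nsp8 poles. Those contacts support processivity over long distances, however, while the nsp12 active site can extend short duplexes. At 5 µM enzyme, any RNA released early can readily rebind, and the duplex lengthens as synthesis proceeds. Weaker initial grip should therefore leave this endpoint unchanged. The roughly 2,000-fold dilution also favours release of the enzyme before measurement, leaving essentially the same RNA as the mimic.

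An active batch should give a main FRET peak matching the mimic in position and approximately in width, perhaps with a small residual population of unextended RNA. It should be clearly shifted from the RNA-only and inactive-polymerase controls, towards lower FRET for dyes that separate as the hairpin opens.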